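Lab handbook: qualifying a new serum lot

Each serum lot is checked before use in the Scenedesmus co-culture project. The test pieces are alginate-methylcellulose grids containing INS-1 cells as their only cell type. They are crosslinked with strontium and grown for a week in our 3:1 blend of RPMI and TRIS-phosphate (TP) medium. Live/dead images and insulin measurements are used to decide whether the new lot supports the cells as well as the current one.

Use the standard direct transfer for these grids. Prints containing Scenedesmus need five minutes in TP between strontium and the blend, because the algae may otherwise die within days. These test pieces contain no algae, so that step has nothing to protect.

1. Prepare two bottles of blend that differ only in serum lot. Keep serum and supplements at full strength so that dilution does not affect the comparison.
2. Print all grids from one cell suspension and assign them randomly to the lots, so that starting quality is comparable.
3. Crosslink in 70 mM SrCl₂ for ten minutes to set every gel equally.
4. Aspirate the bath and add the assigned blend straight away, which returns the cells promptly to nutrients.
5. Keep the plates in a dark incubator at 37 °C and 5% CO₂, since these cells need no illumination.
6. Assess viability and insulin release on days one, four and seven. Accept the lot only if both are comparable with the current serum, because a few surviving cells can still give a normal stimulation index.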